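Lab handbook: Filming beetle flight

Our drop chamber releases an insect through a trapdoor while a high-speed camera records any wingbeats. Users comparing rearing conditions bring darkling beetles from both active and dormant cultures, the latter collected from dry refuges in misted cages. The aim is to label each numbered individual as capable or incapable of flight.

The dormant animals choose dry refuges, which suggests a usable motive. Falling, like tossing, may provoke nothing even in capable fliers.

1. Aim the camera at a wet earthen tile, because wetness prompts departure.
2. Stand it half submerged, away from the tray walls, to prevent walking out.
3. Add beetles singly, so neighbors cannot trigger them.
4. Pilot with dormant individuals and fix a generous filming time, since the method is little tested.
5. Label fliers capable and log water entries separately. Label the rest "no flight observed," because staying does not prove inability.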